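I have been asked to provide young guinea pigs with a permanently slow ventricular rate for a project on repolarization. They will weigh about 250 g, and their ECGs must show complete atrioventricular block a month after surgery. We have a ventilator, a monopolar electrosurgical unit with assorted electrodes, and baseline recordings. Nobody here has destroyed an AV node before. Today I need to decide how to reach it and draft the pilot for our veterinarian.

My instinct is to push a needle down to the node, since it is buried. But in rats, a powered needle bonds to the muscle and rips it on the way out, and roughly half the animals can bleed to death. Current applied at the surface reaches deep enough for lasting block, so I will plan on making no puncture.

Width is the other big decision. In a rat, a 2 mm tip usually catches the aorta and causes fatal hemorrhage, whereas 0.8 mm fits. That size is workable, not a proven optimum, and applies to males of around 200 g. Results vary between labs even in rats, so I must check landmarks and clearance in guinea pig cadavers first.

My draft, with approved anesthesia, ventilation and analgesia, is this:

1. I will polish the end of a straight wire, 0.8 mm by about 3 cm, into a smooth dome and fix it to the pencil with insulating tape.
2. I will open the right chest between ribs three and four and move the auricle with a pointed cotton swab, because forceps and sutures can slip or draw blood.
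3. I will find the fat pad between auricle and aortic root, then rest the dome on the muscle between pad and aorta, clear of the vessel.
4. I will try coagulation mode at 20 W for 5 seconds or 25 W for 3 seconds.
5. I will look for P waves independent of a slow, regular escape rhythm, repeating once if there is no block after a minute.
6. I will watch closely for two hours for bleeding or returning conduction.
7. I will take five-minute ECGs at weeks one, two and four, then compare nodal trichrome staining with unpowered shams.

My score will be lasting block among all animals operated on, remembering that short recordings can miss intermittent conduction. Any bleeding sends me back to width, polish and aortic clearance.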